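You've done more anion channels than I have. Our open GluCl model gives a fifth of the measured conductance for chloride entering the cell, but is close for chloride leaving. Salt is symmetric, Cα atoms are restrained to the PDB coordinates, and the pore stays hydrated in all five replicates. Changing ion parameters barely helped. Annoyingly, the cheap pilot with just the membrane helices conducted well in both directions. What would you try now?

I'd let the protein relax before restraining it. Your pilot suggests that the pore is fine and the extracellular domain is limiting chloride supply. In the related glycine receptor, much of the chloride enters through lateral portals between subunits, just above the membrane. Pinning every Cα could hold these too narrow, starving inward flux, while outgoing chloride can build up in the vestibule and still escape.

First, use your existing trajectories to map chloride density and trace each permeating ion's route, without a cylindrical selection that would hide side entry. A vestibule that empties during inward flow, with little lateral traffic, supports a supply problem. Look for the portals with CAVER, since an axial HOLE profile will miss them.

Then taper the restraints over 20 ns and run about four 1 µs replicates without voltage, since relaxation can take over 500 ns. Keep glutamate bound, if present, with weak distance restraints. Once domain RMSDs and portal widths plateau, pick at least two snapshots with open, hydrated pores. Restrain each backbone to its own snapshot at 5 kcal/mol/Å² so the field can't distort it, and run three replicates of 200 to 300 ns at each polarity. If side entry and inward flux recover together, you have your answer. The fix isn't certain for GluCl, and outgoing flux may overshoot, so check both directions.

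If the pore collapses on release, try holding the helices at about 1 kcal/mol/Å² while the extracellular domain relaxes. If that domain drifts, use an elastic network within each subunit, leaving the interfaces free.

My second suspect is the charge or side chain packing along the entry route. If chloride avoids openings that look wide enough, check pKa values and rebuilt side chains there, and compare your construct with the one recorded. Third is too little bulk solution above the taller protein. Allow at least 20 to 25 Å of water at each end, and check that the salt concentration there matches the experiment.

If none of that helps, repeat at a voltage nearer the experimental one, since supply limits matter more at high driving force, then try another open model. When comparing with the recordings, remember that chloride entering is outward current, so it belongs with the positive voltage limb.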